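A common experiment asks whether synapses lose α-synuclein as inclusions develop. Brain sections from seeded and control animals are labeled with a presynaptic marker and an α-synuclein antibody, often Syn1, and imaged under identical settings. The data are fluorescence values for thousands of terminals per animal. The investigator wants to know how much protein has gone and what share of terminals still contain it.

Measure the loss again with an antibody that binds far from the first. The reason follows from how the signal arises.

After background subtraction, intensity is roughly k × P × A, where k is the antibody's detection efficiency, P is the amount of protein and A is the accessible fraction of its epitope. Dividing seeded by control cancels k, leaving the protein ratio multiplied by the accessibility ratio. One antibody cannot separate these.

Aggregation plausibly lowers A for Syn1, because residues 91–99 adjoin the fibril core, though this is unproven. Residues 130–140 lie well outside it. Therefore, stain adjacent series for the two sites, define terminals by the marker, average per animal, and compute 100 × (1 − seeded mean / control mean) for each antibody. A shared decline points to P. An excess with Syn1 may reflect A.

Scoring positives adds a cutoff, so a slight extra dimming can multiply the apparent drop severalfold. Hence, present both intensity losses first, and vary the cutoffs before interpreting counts. Neither estimate is exact, since truncation can remove the C-terminus.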